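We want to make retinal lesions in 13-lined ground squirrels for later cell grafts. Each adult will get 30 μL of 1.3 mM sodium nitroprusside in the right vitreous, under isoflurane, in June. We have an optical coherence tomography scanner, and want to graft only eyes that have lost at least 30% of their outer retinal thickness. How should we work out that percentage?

A percentage loss needs a value for healthy tissue, and the handiest one, the opposite side, belongs to an animal that has been dosed. Whenever a treatment also affects the reference, whatever the two lose in common drops out of the calculation.

For you, that would mean rejecting good graft recipients. A right eye that has lost 40%, measured against a left that has lost 20%, appears only 25% thinner and misses your cutoff.

This can happen with your injection. In these squirrels, nitroprusside at 1.2–1.5 mM can injure the opposite, vehicle-injected eye. The evidence is limited and the mechanism unknown, and leaving that eye uninjected isn't known to protect it.

So scan both eyes before dosing, and randomize some animals to vehicle in both eyes, matched for age and season. Give the dosed animals vehicle on the left. Take volume scans at the same registered locations on days 14 and 21, after the early distortion has settled. Check the left eyes for injury against the vehicle-only animals, and select eyes for grafting by 1 − follow-up thickness/baseline thickness, always using that eye's own baseline.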